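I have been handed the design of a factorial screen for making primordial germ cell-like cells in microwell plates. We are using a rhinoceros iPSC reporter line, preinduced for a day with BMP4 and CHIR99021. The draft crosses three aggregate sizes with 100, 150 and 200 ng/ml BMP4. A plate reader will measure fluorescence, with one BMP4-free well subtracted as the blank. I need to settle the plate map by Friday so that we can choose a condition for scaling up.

I must first move zero BMP4 into the design, fully replicated at every aggregate size. These cells will already have seen BMP4 and a WNT agonist, after which extra BMP4 can suppress this BMP-dependent fate. That blank could be my brightest well. I'll use 0, 15, 60 and 200 ng/ml, take background from reporter-free aggregates and undifferentiated cells, and check the leading conditions for positive fraction, cell yield and germline markers. The precedent is slim, so my own titration has to decide whether zero suits this line.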